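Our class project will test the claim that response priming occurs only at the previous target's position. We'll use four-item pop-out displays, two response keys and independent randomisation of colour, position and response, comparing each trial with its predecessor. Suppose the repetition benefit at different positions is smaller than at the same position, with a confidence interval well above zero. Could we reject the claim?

Best answer: A one-trial window is risky when you argue from finding nothing, because an effect missing at one delay may turn up at another. Response priming seems capable of this, sometimes appearing at other positions only from two or more trials back. An empty result at lag one could therefore make it look falsely confined.

Your supposed result is positive, though. The claim forbids any benefit elsewhere, and you would have found one. Nothing at longer lags could undo that, and independent randomisation keeps older responses from systematically producing it.

So yes, your planned analysis is enough. Report both benefits with their intervals, and reject strict position specificity.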